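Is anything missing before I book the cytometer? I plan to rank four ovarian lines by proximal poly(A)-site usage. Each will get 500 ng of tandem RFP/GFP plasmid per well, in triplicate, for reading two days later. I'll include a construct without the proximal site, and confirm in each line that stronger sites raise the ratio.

**Best answer:** Your validation varies the construct, but your question varies the cell. A measuring tool can resolve one kind of variation well and dampen another, so success on the first doesn't vouch for the second. Your freshly transfected lines could bunch together, leaving noise to decide the ranking while every site-strength check passes.

I'd postpone the booking. Transient delivery can mask real differences in poly(A)-site choice between lines, and integration can uncover them, though this is thinly documented and unexplained. Put inducible versions of the reporter and control into all four lines with piggyBac. Replace your triplicate wells with three independently made pools, and select for about two weeks to clear loose plasmid. Induce together for 48 hours, rank by control-subtracted median log2(RFP/GFP), and check the order against a panel of endogenous genes that includes intronic sites.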